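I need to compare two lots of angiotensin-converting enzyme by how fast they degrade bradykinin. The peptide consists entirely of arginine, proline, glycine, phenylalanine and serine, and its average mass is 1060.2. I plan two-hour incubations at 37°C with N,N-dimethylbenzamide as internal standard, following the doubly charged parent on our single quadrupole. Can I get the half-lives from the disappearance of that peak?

Yes, the parent peak is the right measurement here. It becomes misleading when a peptide oxidizes during incubation, because molecules that are still full length move to another mass and are counted as cut. That chiefly concerns methionine, and also residues such as cysteine and tryptophan. Bradykinin has none of them, so you have no reason to add oxidized ions to the method.

1. Prepare replicate reactions with the same buffer, peptide concentration and enzyme protein concentration for both lots. Keep the substrate well below its Km if sensitivity allows, so that the decay is approximately first order. Include a tube without enzyme to reveal handling losses.
2. Mix in the internal standard and withdraw the starting sample before adding enzyme.
3. Collect aliquots at 5, 15, 30, 60 and 120 minutes. Stop each with an equal volume of 0.5 M EDTA, which inhibits this zinc enzyme, and treat the starting sample identically. Divert the early salt peak to waste.
4. Run the usual full scans on the starting and final samples to confirm the parent's retention time and locate the cleavage products.
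5. Monitor m/z 531.1, which comes from (1060.2 + 2 × 1.007)/2, together with the internal standard. Check that both signals are within the linear range.
6. Calculate R(t) = parent area/internal standard area, and then percent remaining = 100 × R(t)/R(0).
7. If the signal falls, fit R(t) = R(0)exp(−kt) and report the half-life as 0.693/k. Compare the lots by the ratio of their k values, with the spread among replicates.

Products should accumulate as the parent disappears. If they do not, or if the enzyme-free tube also loses signal, check for adsorption to the plastic. If most of the bradykinin is gone by five minutes, dilute both lots equally and repeat.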